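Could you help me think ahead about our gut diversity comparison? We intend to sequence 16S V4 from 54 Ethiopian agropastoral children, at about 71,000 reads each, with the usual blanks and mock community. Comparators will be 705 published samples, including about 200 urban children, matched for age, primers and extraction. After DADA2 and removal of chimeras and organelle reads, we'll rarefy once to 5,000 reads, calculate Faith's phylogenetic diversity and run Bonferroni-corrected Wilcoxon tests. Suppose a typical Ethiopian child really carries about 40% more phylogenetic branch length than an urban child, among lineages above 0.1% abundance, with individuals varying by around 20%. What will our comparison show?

Faith's diversity sums the branch lengths connecting the lineages detected, so a single rarefaction matters only if chance losses are substantial. At 5,000 reads, a lineage at 0.1% abundance contributes five reads on average and is missed less than 1% of the time. Rarer lineages will come and go, but that adds little noise beside 20% variation between children, and both groups are sampled equally deeply.

Your comparison should show clearly higher diversity in the Ethiopian children, by roughly 40%, with the exact figure depending on the rarer lineages. That is about two standard deviations, so with 54 versus about 200 children, it will comfortably survive Bonferroni correction despite some overlap between individuals.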